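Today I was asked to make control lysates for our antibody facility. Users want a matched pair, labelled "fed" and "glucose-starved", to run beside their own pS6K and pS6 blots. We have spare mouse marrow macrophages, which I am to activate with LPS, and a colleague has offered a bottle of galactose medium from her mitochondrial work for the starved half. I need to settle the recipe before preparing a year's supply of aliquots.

What I need is a lysate in which lack of glucose has really turned mTORC1 down, and that bottle may not deliver one. LPS-activated dendritic cells in galactose lose their nitric oxide output, regain respiration and keep AMPK off. Their pS6K hardly changes. If macrophages do the same, my two standards will look alike.

So I will starve them by cutting glucose and putting nothing in its place. For a pilot, I will allow 8 hours of activation in full medium, rinse, and give 10, 2, 0.5 or 0 mM glucose with dialysed serum for roughly 20 hours. One fed dish will get 20 nM rapamycin as my reference for inactive mTORC1.

I am borrowing from qualitative results in another cell type, so I will also try one galactose dish and measure pACC throughout. HIF1α would be a poor acceptance test, because it can vanish with mTORC1 still working.

For the large batch, I will choose a concentration that raises pACC and brings pS6K and pS6 close to the rapamycin level while leaving the cells alive.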